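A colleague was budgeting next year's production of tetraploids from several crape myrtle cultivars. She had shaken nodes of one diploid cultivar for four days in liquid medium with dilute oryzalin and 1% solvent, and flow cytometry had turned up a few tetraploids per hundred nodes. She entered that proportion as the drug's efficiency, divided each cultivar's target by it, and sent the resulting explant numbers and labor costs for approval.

The budget assumes that oryzalin caused the doubling, which has not been shown. Nodes agitated with solvent can give tetraploid shoots even when no antimitotic is present. Evidence on the rate is sparse, but a few percent is possible. If her dose does nothing and this cultivar happens to double under handling, the others might deliver almost no tetraploids.

Before committing the money, she should pilot each cultivar with several doses and a concurrent drug-free group matched for solvent, shaking, duration and subculture. The groups should be equally large. Zero polyploids among n shoots leaves a 95% upper limit near 3/n, so excluding a 5% background takes about 60 screened shoots.

Most importantly, the controls must go through flow cytometry too, at one shoot per survivor. She should choose the dose whose tetraploid yield per starting node most clearly exceeds its control, judging the difference by its confidence interval. She can then divide each target by that dose's total yield, since stable tetraploids fill the order whatever caused them.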